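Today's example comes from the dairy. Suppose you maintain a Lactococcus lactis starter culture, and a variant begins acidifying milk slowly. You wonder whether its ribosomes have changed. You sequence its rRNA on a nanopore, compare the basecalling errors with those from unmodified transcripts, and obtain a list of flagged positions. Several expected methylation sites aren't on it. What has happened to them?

You can't tell until you run the original starter through the same procedure. Ask of each site, "Could I see this one before?" If you could, and coverage remains good, you have a candidate loss. Otherwise, it's undetermined.

Don't let chemistry answer for you. In E. coli, RNA002 with ELIGOS usually catches m6A2030 and overlooks m6A1618, the same modification in the same molecule. Only the former's disappearance implicates its enzyme. Findings differ among laboratories, and we've changed species too, so establish your own list of visible sites.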